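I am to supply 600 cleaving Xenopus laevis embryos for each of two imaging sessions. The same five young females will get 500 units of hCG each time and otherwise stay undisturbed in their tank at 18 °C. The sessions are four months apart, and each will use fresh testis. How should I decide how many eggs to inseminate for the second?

I'll be drawing twice on one source. When that happens in quick succession, the amount supplied and the fraction that works can part company, so the first round may be a poor guide.

In these frogs, the concern is re-induction after seven days. Egg numbers hold, but cleavage probably falls, for unknown reasons, and one plans for two-thirds of the earlier proportion. That allowance belongs to the short interval, though. My females will have four months off, longer than the usual three, so they will start both sessions rested.

Ordinary arithmetic will do. I'll score cleavage in about 200 eggs per female at the first session and divide 600 by the mean proportion. If that is 75%, I'll inseminate about 800 eggs, plus my usual margin for a poor clutch.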